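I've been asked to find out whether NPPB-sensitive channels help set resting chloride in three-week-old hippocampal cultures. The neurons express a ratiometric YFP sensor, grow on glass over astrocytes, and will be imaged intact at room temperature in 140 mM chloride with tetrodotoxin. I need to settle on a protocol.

The inference would hang on a before-and-after difference with a single drug. Such a difference includes everything the drug disturbs, and an opposing effect can flip its sign. I remember that bacteria can release more hydrogen sulfide under an inhibitor of its synthesis, probably because related enzymes that use up sulfide are hit too.

What could oppose channel block in my cells? Voltage could. NPPB is known to depolarize these neurons by around 10 mV, enough to raise equilibrium chloride by half, and that probably explains why it lifts the resting signal. I might discard real entry as a pH artifact, or decide that the channels normally let chloride out.

My protocol has to allow for a blocker raising chloride through the routes it spares. After a stable vehicle baseline, I'll give 100 μM NPPB for about four minutes. Sister coverslips get the same in 8 mM chloride, with gluconate making up the difference. If the rise goes, influx is likely; if it stays, I'll pursue pH or optical interference. I'll also use gramicidin patches to measure the depolarization and see whether the membrane sits above the chloride reversal potential.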